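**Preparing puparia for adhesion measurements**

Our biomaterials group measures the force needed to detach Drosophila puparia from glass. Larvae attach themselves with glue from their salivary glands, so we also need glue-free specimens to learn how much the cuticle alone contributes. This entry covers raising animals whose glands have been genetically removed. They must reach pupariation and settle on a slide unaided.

A Gal4 line that labels salivary glands may also be active in organs the larva cannot spare. This probably explains why UAS-hid leaves no survivors with AB1, C147, T155 or 34B.

1. Use GawB-derived hsp70-Gal4, with no heat shock. It is already active in the glands and permits pupariation after ablation. A third-chromosome insertion works, but other heat-shock constructs may differ.
2. Examine all three instars with UAS-nuclear-GFP, because any other fluorescent tissue would also receive hid.
3. Mate the driver to flies carrying UAS-hid and the reporter, so that gland loss can be seen.
4. Rear at 25°C and keep slides away from hot lamps. Reaching 30°C risks body-wide induction.
5. Provide freshly mixed, moist paste of about equal parts dry yeast and water, since these larvae probably cannot lubricate food.
6. Accept only animals without detectable glands, using reporter-only larvae for comparison. The timing of gland loss is uncertain, so also check slides for glue.
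7. Measure the fraction pupariating in a small batch before scaling up, because no dependable yield is known.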